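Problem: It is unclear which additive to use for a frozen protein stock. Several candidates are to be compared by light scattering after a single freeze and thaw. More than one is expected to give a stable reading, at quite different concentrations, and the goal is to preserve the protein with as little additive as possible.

Select the additive and its dose by the fraction of protein that sediments after thawing. A stable reading can accompany almost complete loss, because micron-sized aggregates that have stopped growing dominate the signal. Scattering can even put additives in the wrong order.

1. Set up a concentration series for each candidate, with an additive-free control and any dose that flattens the trace. For sugars, polyols and hydroxypropyl-β-cyclodextrin (HPCD), begin well under 1 mM and extend to tens or hundreds of millimolar. Do not take polysorbates that high.
2. Hold back a matched, never-frozen portion of each mixture. Freeze and thaw the rest.
3. Look for a stationary population near a micron from the earliest time point. Do not trust number-weighted distributions, where small particles predominate even after heavy loss.
4. Centrifuge and measure supernatant absorbance at 280 nm. Calculate the precipitated fraction as 1 − A/A₀, where A is the thawed reading and A₀ the never-frozen one.
5. Assay the recovered protein's activity. Use sedimentation velocity to find small aggregates that a benchtop spin misses, and calorimetry or circular dichroism to assess folding.

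The required dose varies widely. Some vaccine proteins benefit from about 0.2–0.8 mM polysorbate 80, and an antibody can benefit from 0.34 mM HPCD. Dilute bovine liver glutamate dehydrogenase, frozen once at −20 °C in sodium phosphate, needs 75 mM HPCD even though 1 mM flattens its trace. Sorbitol protects it at 50 mM, making that a starting point to check for similar enzymes.

Excess additive can have a cost. With a different enzyme in Hepes, 75 mM HPCD reduces loss but produces larger aggregates and a slightly lower melting temperature. Settle on the lowest concentration that prevents precipitation and leaves active protein of the right size.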